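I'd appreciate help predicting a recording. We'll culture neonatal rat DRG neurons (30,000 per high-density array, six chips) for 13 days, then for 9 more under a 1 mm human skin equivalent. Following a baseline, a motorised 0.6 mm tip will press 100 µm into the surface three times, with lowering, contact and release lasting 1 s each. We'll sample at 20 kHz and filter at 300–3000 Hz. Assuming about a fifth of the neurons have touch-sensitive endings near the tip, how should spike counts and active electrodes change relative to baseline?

The tip presses on tissue lying directly over the electrodes, so some force will reach them and could shift their potential. To be counted as spikes, though, those shifts would need millisecond-scale components. Your one-second ramps put nearly all their energy below a few hertz, about a hundredfold under the 300 Hz cutoff, so the filter will remove it. Any brief motor transient would appear simultaneously across many channels, unlike a neuron's local, propagating waveform. Artefacts are therefore unlikely to change the outcome.

Both spike counts and active electrodes should rise above baseline with each press. Cultured DRG neurons are usually fairly quiet, so recruiting up to a fifth of them should stand out, and each newly firing cell can register on several electrodes. Expect the most firing during lowering and early contact, with fewer spikes as the endings adapt and possibly a burst on release. Activity should return towards baseline between presses, and closely spaced repeats may give weaker responses. The fold increase will depend on each chip's baseline.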